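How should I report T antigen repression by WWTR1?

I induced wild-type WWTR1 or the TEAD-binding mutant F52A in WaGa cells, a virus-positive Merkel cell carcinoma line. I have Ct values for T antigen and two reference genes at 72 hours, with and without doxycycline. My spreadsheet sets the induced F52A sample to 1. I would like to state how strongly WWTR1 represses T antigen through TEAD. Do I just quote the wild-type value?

Best answer: Your ratio arises from two active proteins. Wild-type WWTR1 lowers T antigen, while F52A can raise it. A halving set against a hypothetical 1.5-fold rise would look like threefold repression.

Repeat with inducible GFP in the same vector. Calculate log2(induced/uninduced) for every line, subtract GFP's value from each construct's, and test both results two-sided. A wild-type decrease with a flat or rising mutant supports TEAD dependence. Quote each against GFP. Evidence for the F52A rise is limited to one cell line, so check yours by qPCR and blot.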